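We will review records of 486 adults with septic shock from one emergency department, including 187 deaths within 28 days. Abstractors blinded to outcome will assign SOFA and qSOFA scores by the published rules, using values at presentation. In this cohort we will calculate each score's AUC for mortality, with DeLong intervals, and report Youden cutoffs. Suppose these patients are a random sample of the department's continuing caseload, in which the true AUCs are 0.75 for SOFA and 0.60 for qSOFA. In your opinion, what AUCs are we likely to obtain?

The main question is whether scoring and evaluating the same 486 patients could inflate the AUCs. Such optimism arises when outcomes are used to choose predictors, weights or thresholds, so that chance features of the sample become part of the score. Here the published rules fix both scores, and the abstractors cannot see the outcomes. Each AUC is simply the proportion of death–survivor pairs ranked correctly, with ties counted as half. With 187 deaths and 299 survivors there are 55,913 such pairs, and in a random sample that proportion is an unbiased estimate of the caseload value. The expected optimism is therefore zero, against sampling standard errors of roughly 0.023 for SOFA and 0.026 for qSOFA.

A second consideration is saturation. qSOFA has only four levels, and patients in septic shock will cluster towards the top, producing many ties. That limits discrimination, but it is already reflected in the stated true AUC of 0.60 for this caseload, so no further reduction is expected.

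The Youden cutoffs are different, because they are selected using these outcomes. Sensitivity and specificity each carry a standard error of roughly three percentage points, so neighbouring SOFA thresholds could swap places by chance, and performance at the winner may be overstated by a point or two. There is less room for this with qSOFA, which offers only three useful thresholds. Neither selection affects the AUC, which uses the whole curve.

The likely results are about 0.75 for SOFA and 0.60 for qSOFA, with 95% DeLong intervals of roughly 0.70 to 0.80 and 0.55 to 0.65 if the estimates land near those values. The gap of 0.15 is around four to five times its standard error, so SOFA should almost certainly come out ahead. Only the performance at the chosen cutoffs needs to be described as slightly optimistic.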